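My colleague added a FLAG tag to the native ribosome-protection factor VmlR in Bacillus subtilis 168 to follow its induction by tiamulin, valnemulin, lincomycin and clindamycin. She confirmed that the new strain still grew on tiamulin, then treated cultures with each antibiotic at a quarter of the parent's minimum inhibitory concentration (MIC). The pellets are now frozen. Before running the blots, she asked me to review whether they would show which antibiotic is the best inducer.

She should first measure MICs for the parent, the FLAG strain and a vmlR knockout together on all four antibiotics. Growth on tiamulin cannot vouch even for valnemulin, because a tag that costs nothing on one drug can cost eightfold on its analogue. How often that happens is unknown. If it happened here, her dose was twice the tagged strain's MIC, and a faint band could simply reflect arrested cells.

Twofold dilutions spanning the knockout's MIC to double the parent's will settle it. Parent MIC over tagged MIC gives the loss, and tagged MIC over knockout MIC gives the protection remaining. Any one-step difference needs repeating.

Some loss is acceptable for following induction, provided the strain stays well clear of the knockout on every drug. If it does not, she needs a different tag design. If it does, she should repeat the exposures as dose series scaled to its own MICs, pairing each blot with a growth curve. The FLAG strain should also be the control for any mutants derived from it.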